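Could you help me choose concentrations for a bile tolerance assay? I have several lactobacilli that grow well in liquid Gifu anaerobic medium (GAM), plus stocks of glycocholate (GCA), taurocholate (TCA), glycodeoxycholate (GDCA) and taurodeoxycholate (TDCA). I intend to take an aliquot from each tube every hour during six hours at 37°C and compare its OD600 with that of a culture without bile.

Most people would start with 0.1% of everything. However, that much GDCA can turn a GAM culture progressively solid, leaving you unable to draw the later aliquots.

Make up GDCA at 0.05% for your six-hour series, and use 0.1% for GCA, TCA and TDCA. Being a deoxycholate conjugate too is no reason to reduce TDCA.

This advice rests on little evidence, so begin with a full-length practice run, both with cells and without. Check the flow each hour, and reduce and retest any dose that thickens the broth.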